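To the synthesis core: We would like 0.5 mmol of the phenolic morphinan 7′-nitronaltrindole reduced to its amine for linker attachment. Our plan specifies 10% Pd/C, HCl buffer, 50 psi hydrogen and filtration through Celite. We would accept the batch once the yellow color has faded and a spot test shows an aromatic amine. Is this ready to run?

Thank you for the details. Your acceptance tests examine only the group you mean to change, although the whole molecule meets the reagents. A reactive treatment can modify a second site and still pass every test aimed at the first. Restoring copper and zinc to the enzyme SOD1, for example, can bring back full activity while its cysteines become modified, apparently by oxidation.

Your unwatched site is the electron-rich phenol ring. An amine altered there would pass both tests and react with the linker, so you would overestimate both yield and purity.

In fact, your conditions can give a monochlorinated amine (+34 Da), despite being reducing. That ring is the probable site, though neither the mechanism nor the amount is established.

We therefore ask for two changes. Send the free base and let us replace HCl with acetic acid. Also add positive-ion LC-MS of the crude to your acceptance tests. We will look for the target at 430.21 and, before attributing anything to over-reduction, for a roughly 3:1 pair at 464.17 and 466.17. Any chlorinated material must come out before coupling.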